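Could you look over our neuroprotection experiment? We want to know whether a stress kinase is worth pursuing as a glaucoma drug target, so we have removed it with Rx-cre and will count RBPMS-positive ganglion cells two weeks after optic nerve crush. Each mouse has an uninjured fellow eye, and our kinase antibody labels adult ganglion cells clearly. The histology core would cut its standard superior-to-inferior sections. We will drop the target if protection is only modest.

Standard vertical sections assume that the whole retina is knocked out, and with Rx-cre that can fail. Deletion may be complete nasally but patchy along the line your core cuts. Ganglion cells that keep the kinase remain vulnerable, so strong protection could look modest. I would proceed as follows.

1. Place an orientation mark before taking each eye, and record its side.
2. Stain uninjured wholemounts for RBPMS and the kinase to find where deletion is complete. Support for the nasal bias is qualitative and from one colony, so trust your own map. Injured eyes are unsuitable for mapping because selective survival enriches for deleted cells.
3. Wholemount the injured retinas too, and count a central and a peripheral field in every quadrant.
4. Divide each injured density by the corresponding density in the fellow eye. Judge the target by comparing genotypes in the fully deleted region, presumably nasal, and present the other quadrants separately.
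5. Score survivors for the kinase. In mosaic regions, cell-autonomous protection should raise the share of negative cells after injury.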